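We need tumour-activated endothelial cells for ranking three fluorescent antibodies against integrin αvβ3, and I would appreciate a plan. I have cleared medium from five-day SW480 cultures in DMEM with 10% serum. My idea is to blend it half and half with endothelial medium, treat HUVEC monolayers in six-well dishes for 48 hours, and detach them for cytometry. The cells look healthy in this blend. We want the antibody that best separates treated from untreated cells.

Your half-and-half blend suits this job. It would be too strong for vessel networks grown in fibrin for perfusion, where a brighter marker can come with misshapen vessels that no longer conduct fluid. Your monolayers end up as a cell suspension, so there is no network to preserve.

1. Seed all dishes from one HUVEC passage at the same density.
2. Give half of them the SW480 blend. Give the rest an equivalent blend made with DMEM and 10% serum incubated without cells, keeping endothelial supplements equal.
3. After 48 hours, lift the cells with a gentle dissociation reagent to protect surface epitopes.
4. Stain equal cell numbers on ice with a titration of each antibody. Include a viability dye, along with unstained and isotype controls.
5. Gate on live single cells, and keep instrument settings constant between treated and control samples.
6. Rank the antibodies by how well the two populations separate at each one's best concentration, then confirm the order with another batch of cells.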